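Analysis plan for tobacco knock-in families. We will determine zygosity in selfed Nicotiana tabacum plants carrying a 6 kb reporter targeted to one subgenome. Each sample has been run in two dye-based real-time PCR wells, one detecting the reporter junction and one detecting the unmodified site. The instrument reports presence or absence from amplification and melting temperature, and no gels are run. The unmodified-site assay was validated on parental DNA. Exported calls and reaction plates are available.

Double-positive calls will remain provisional until unmodified-site products from those same plants have been sequenced and compared with both subgenomes. When both targets carry the reporter, a previously outcompeted homeolog can amplify with a similar melting peak, which parental validation cannot exclude. Target sequence will support hemizygosity. Consistent homeolog sequence will indicate probable homozygosity and trigger primer redesign. Sequencing will stop once a confirmed homozygote tests negative under identical conditions. Families with on-target products but no homozygotes among twelve or more carriers will be flagged for a possibly abnormal insertion.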